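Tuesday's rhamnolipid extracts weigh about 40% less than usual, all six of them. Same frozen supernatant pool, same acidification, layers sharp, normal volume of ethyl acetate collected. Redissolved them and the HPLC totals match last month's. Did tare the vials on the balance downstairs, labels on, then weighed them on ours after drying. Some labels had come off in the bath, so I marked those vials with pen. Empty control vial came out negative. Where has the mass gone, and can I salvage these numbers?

The missing mass is most likely the labels, plus any offset between the two balances. Your HPLC totals show the rhamnolipid is all there, and the negative control points to the tares. A label can weigh tens of milligrams or more, but if vials that kept theirs are also low, the balances or lost adhesive must be contributing.

You can salvage the numbers by taking new tares:

1. If the extracts are still in their vials, dry them to constant weight, cool in a desiccator and weigh on your balance.
2. Rinse each extract out thoroughly with ethyl acetate or methanol, keeping the outside dry, then dry and reweigh the empty vial on the same balance. The difference is your extract mass.
3. Correct for the fraction removed for HPLC.

If you have already transferred the extracts, just clean, dry and weigh the original vials and subtract those weights from Tuesday's gross readings, provided the labels are as they were then. If the vials are gone, dry a known fraction of each solution in a freshly tared vial, or report the HPLC values.

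Don't correct all six using the control, because label losses differed. Weighing one object on both balances will reveal any offset. Next time, use one balance throughout and mark the vials with a scribe before taring.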